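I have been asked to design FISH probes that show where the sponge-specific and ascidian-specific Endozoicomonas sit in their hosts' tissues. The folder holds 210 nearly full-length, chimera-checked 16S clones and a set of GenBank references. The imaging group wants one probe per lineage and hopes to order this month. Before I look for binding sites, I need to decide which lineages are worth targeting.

What would a branch on my tree represent? Each clone captures one gene copy, and Endozoicomonas can carry divergent copies. If I pool everything, I could order two probes for one bacterium, even with excellent bootstrap values.

So I will first align clones and references with individual copies from complete genomes, looking for blocks that differ within strains and recur across them. Those positions let me type everything, including the GenBank entries. I will set ambiguous sequences aside and keep the type commonest among references. That might cost a third of the data, so I should count losses per host and analyze any substantial second type separately.

Would one tree then suffice? No, because methods can still disagree on about two-thirds of splits. I will realign with Hahella, run likelihood, parsimony and Bayesian analyses, and target only clades in their strict consensus, preferably those spanning several animals and sites.

I cannot say beforehand how much pooling distorts these data. Marking type and host on an unfiltered tree will help me see it before we order.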